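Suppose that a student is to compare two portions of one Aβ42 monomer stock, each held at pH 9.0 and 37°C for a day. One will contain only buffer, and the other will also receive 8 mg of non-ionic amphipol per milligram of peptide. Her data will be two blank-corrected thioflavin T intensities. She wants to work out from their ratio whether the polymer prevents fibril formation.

She should check any dim amphipol sample by negative-stain electron microscopy. To see why, write the signal as F = bM, where M is fibril mass and b is fluorescence per unit mass. Dividing the polymer sample by the control gives F₁/F₀ = (b₁/b₀)(M₁/M₀). This equals the mass ratio only if b is unchanged.

Her mixture is known to give little fluorescence alongside abundant visible fibrils, although which factor falls remains unresolved. Images reveal fibrils without measuring M. She should therefore judge their presence from several fields, and claim partial inhibition only after measuring aggregated peptide without dye.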